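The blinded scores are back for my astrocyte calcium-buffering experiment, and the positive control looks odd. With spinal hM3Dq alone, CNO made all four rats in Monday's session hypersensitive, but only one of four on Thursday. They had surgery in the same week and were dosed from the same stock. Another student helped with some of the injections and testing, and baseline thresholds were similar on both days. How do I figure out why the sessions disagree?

My first suspect is a difference in injection or testing, so list who dosed and tested each rat, and when. Ask whether anyone used isoflurane for the injections. Anesthesia during the first minutes after CNO can prevent hypersensitivity even after waking, probably by removing touch and movement input. Similar baselines don't exclude missed injections or testing outside the response window. Next, check whether Thursday's CNO precipitated or was diluted differently. Poor expression is also possible, particularly if those rats shared a surgery day or virus aliquot.

The quickest test is to redose all eight after several days' washout, awake and free to move, mixed across sessions, with fresh CNO, one injector and one blinded tester at 30, 60 and 120 minutes. If Thursday's rats respond, the session was probably at fault. If the same three fail, check their dorsal horn mCherry.

Keep all the data, but treat Thursday's buffering results as inconclusive and repeat them with positive controls alongside.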